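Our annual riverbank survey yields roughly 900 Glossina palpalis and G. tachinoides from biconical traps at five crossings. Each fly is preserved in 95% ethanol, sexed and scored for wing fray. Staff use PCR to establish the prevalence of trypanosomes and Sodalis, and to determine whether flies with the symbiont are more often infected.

The natural first choice is to homogenise the entire fly so that no organ is missed. That also counts parasites in digested blood, whose DNA reportedly survives up to eight days abdominally but just 24 hours in the head. An empty-looking gut is no safeguard.

1. Cut off the head with its proboscis, using a new blade, and archive the rest. This removes most meal residue and matters more than any later step.
2. Freeze in liquid nitrogen, crush, column-purify and elute in about 60 µL. One eluate serves for Sodalis, T. congolense, T. vivax and T. brucei.
3. Amplify trypanosome ITS1 and Sodalis haemolysin. Always score T. brucei, because several percent of heads may carry it even though gland dissections typically give under 1%.
4. Run a tsetse PCR on negatives to expose failed extractions, and sequence selected positives to confirm identity.
5. Fit a logistic regression per trypanosome on Sodalis, sex, age and crossing-by-species group, since pooling can manufacture associations.
6. Test some archived abdomens, because the tissue evidence is preliminary. Extra positives may be residue or immature infections, so describe head results as an infection proxy.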